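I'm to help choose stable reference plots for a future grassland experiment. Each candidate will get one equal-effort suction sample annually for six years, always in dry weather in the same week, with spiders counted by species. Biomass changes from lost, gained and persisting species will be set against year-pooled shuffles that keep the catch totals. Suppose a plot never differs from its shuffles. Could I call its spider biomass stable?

Seasonal timing is what colleagues will query, but sampling in the same week takes care of that.

My difficulty is that the standard for "unchanged" would be made from the years being judged. A standard like that moves with the data, so agreement with it can't establish that nothing moved. A plot losing 40% of every species would have shuffles that lost 40% of their biomass too. It would pass, and we'd adopt a collapsing community as our reference. I could say only that I had detected no shift in relative abundances.

I need a standard that decline can't get into, which means building it within each visit. I'll randomly separate each catch into halves A and B, taking A's size from a Poisson distribution with a mean of half the total. Partitions of A against B and the reverse will anchor lag zero. Then I'll compare A with A and B with B over longer lags, from several starting years. I'll accept a plot only if its components stay near their lag-zero values, with uncertainty small enough to rule out an important decline.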